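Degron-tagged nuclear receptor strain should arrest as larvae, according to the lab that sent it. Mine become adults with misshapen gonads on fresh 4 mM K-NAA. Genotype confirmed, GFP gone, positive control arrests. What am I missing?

My first suspect is the K-NAA. A strain can arrest on IAA yet become adults with abnormal gonads on K-NAA, even with GFP undetectable. Why is unclear, but enough receptor may remain in the cells that drive larval growth.

1. Ask the senders for their auxin, temperature, starting stage and percentage arrested, then match their conditions. Meanwhile, have eggs laid on 4 mM IAA, 1% ethanol (its control), 4 mM K-NAA and plain plates. Include the TIR1-only parent and score through day four. If only IAA gives arrest and controls are healthy, use IAA.
2. If neither does, check timing. Compare your usual start with eggs hatched on auxin and progeny of mothers exposed from L4. If earlier exposure gives arrest, adopt it.
3. Check the TIR1 driver and look for residual nuclear GFP by confocal, especially in the hypodermis. Your positive control only validates the plates. Add RNAi against the receptor, and if that produces arrest, use a stronger pan-somatic TIR1.

If the target is NHR-25, expect some adults with gonad defects even on IAA, whereas NHR-23 depletion gives strong larval arrest on either auxin.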